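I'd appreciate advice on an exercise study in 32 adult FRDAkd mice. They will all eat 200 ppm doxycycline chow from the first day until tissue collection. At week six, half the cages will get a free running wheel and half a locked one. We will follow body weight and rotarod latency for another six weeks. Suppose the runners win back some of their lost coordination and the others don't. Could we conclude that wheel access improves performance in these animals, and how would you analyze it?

Yes, the ordinary controlled comparison supports that conclusion.

Recovery in this model becomes hard to interpret when it follows doxycycline withdrawal. Mice can then improve while brain, heart and muscle are still severely short of frataxin, and drug exposure has changed along with the knockdown. Results on that differ between labs, which is why people running withdrawals should check their own tissues. Your animals all eat the same medicated chow to the end, so there is no withdrawal to explain a gap between groups, and your claim concerns the wheels.

Record weight and rotarod latency just before the wheels go in. Randomize cages to free or locked wheels, balancing sex and those baseline values. Give all mice the same rotarod training, weigh them weekly, and have someone unaware of allocation test them at a consistent time of day.

Model week-12 latency with wheel assignment and week-six latency as predictors and cage as a random effect. Report the adjusted difference and its confidence interval as the effect of wheel access.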